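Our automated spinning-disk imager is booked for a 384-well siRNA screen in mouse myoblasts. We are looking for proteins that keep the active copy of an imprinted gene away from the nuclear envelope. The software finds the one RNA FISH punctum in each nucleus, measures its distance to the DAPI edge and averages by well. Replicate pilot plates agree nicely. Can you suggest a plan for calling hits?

A hit list built from those distances could mix knockdowns that reposition the gene with knockdowns that change where its RNA accumulates. A lone punctum need not sit at its gene, and replicate plates would faithfully repeat that error.

Before screening, validate the readout in these myoblasts. Hybridize a biotinylated probe to undenatured cells and develop it with tyramide. Permeabilize again, denature, and hybridize a locus probe in another channel. Include RNase wells and, ideally, a transcript known to remain at its gene.

Collect z-stacks and keep nuclei showing both alleles. Measure the centre-to-centre 3D distance from each punctum to the closer allele, in micrometres. Choose a cutoff from your instrument's resolution, confirm that the control transcript meets it, and report the distribution and the fraction passing.

If puncta consistently adjoin a locus, use them to pick the active copy and take envelope distances from its DNA. Recheck the overlap in your hits. If many are distant, try a validated transcript from a tightly linked gene with established imprinting. Evidence for displacement is narrow, so its frequency for your transcript is unknown, and there is no correction factor to apply.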